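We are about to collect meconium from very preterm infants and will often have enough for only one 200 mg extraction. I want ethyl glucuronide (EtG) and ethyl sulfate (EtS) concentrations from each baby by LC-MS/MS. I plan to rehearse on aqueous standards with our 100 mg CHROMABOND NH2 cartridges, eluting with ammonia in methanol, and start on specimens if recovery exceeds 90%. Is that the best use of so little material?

Your chromatogram comes from everything the eluent releases, including whatever meconium has left on the sorbent. Ammonia in methanol should pass your rehearsal, but it leaves large interferences in real extracts, and you have no second portion.

Spend each specimen on a sequential elution instead. Add deuterated standards at homogenization, and include the hexane lipid extraction and the hexane and dichloromethane passes through the cartridge. Recondition, load the acetonitrile/methanol supernatant, rinse with methanol, and dry.

Your first vial receives EtS, in 1 mL of 5:95 ammonium hydroxide (25%)/acetonitrile. Going by bench experience, EtG and the impurities are still retained at this point. Strip the impurities with 1 mL of 1% formic acid in methanol, then 1 mL methanol, and dry for 3 minutes. Your second vial receives EtG, in 1 mL of 3% formic acid in methanol. Evaporate each under nitrogen at 50 °C before pooling in 100 µL of 0.1% aqueous formic acid.

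Recovery should be about 90% or better, though matrix effects can still exceed 20%. Obtain blank meconium now and build your calibration in it.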